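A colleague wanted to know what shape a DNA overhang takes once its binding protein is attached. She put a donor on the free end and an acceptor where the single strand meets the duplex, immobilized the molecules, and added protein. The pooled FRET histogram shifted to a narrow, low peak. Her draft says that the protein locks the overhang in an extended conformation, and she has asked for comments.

The draft claims more than this construct can show. FRET reports the separation of two dyes, so a tip that folds back to another part of the duplex may never come close to the junction acceptor. Pooling also buries brief visits.

The most useful addition is two more constructs, with the same donor and the acceptor roughly four and eight base pairs into the duplex. Four or five base pairs carry a dye about 1.5 nm along the helix and almost to its other face, which can greatly enlarge an excursion. Run all three identically, each with its own bare and bound baselines. Read hundreds of individual traces at frames of 100 ms or less, report the fraction that move, and compare their FRET distributions. Any spikes should persist after free protein is washed away.

The overhang may indeed prove extended. Until then, the sentence should read: "No close approach between the labeled sites was detected at our time resolution, although looping toward other sites remains possible."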